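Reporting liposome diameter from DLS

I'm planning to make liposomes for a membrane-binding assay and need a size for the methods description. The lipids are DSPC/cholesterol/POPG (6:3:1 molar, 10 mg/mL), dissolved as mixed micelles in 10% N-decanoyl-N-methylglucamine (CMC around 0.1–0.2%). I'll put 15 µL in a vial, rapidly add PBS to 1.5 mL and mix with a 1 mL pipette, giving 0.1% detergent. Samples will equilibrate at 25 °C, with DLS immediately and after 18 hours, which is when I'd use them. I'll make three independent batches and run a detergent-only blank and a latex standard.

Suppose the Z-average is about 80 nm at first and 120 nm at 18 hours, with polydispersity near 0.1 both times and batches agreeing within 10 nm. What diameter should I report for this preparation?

I first want to know whether the rise from 80 to 120 nm is believable. At 0.1%, the detergent is near its CMC and can keep bilayers soft enough to fuse or exchange lipid, so overnight growth is reasonable. Uncontrolled aggregation would usually broaden the distribution, whereas polydispersity stays near 0.1. The blank and latex standard cover detergent scattering and instrument error.

I also wonder about mixing order, since adding buffer to micelles takes them through intermediate detergent concentrations. That passage is brief compared with 18 hours of growth, and batches agreeing within 10 nm show that any effect is reproducible. Reversing the order might give another size, but would not invalidate the measurement of this preparation.

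I would report a Z-average hydrodynamic diameter of about 120 nm, with the standard deviation of the three batches and a polydispersity near 0.1, because that describes the material at the time of use. I would specify that it was measured after 18 hours at 25 °C in PBS containing 0.1 mg/mL lipid and 0.1% residual detergent, following rapid addition of buffer to the micelles. The 80 nm value can be mentioned as the initial size.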